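Glance at a histone mass spectrum with a row of satellite peaks, and you might announce new natural variants. But precipitating these proteins with acetone from basic buffer can create such peaks, probably because base turns acetone into compounds that attach to protein. Something added as a tool has become part of what is measured.

Keep that in mind for a different job.

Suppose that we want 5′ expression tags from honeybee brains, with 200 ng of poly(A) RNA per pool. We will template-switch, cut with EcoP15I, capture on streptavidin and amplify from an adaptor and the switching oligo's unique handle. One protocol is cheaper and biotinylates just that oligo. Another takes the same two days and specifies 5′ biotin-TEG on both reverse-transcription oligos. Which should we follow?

Again we have a helper reagent sitting in a reactive mixture, where it can be built into a plausible product. The oligo-dT primer is our acetone, and reverse transcriptase is our base. The enzyme may copy out to the primer's free end and switch there. Nobody has demonstrated that, but the product would bind the beads and amplify, costing us reads from scarce brain transcripts.

The histone chemist can change precipitants. We need our primer, so we modify it. Follow the second protocol, because 5′ biotin-TEG on the oligo-dT suppresses byproducts bearing its sequence. Yes, poly(A) ends will be captured, but without the handle they should not amplify exponentially. Use about 1.2 µM of each oligo. The evidence is one qualitative report, so try both primers on one bee RNA pool, and count primer sequence in both orientations before filtering.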